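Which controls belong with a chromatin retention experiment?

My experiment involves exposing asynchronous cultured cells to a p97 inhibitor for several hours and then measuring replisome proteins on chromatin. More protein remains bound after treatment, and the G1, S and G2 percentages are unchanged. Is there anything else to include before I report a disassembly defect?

Show that the cells still move. This treatment can apparently stall every phase at once, leaving the percentages intact, and stalled forks retain replisome proteins too.

Before dosing, pulse with 10 µM EdU for 20–30 minutes and wash. Harvest at the start, middle and end of treatment. For undivided labelled cells, track (mean DNA signal − G1 peak)/(G2 peak − G1 peak). Vehicle values should rise from around 0.5 towards 1. If treated values trail them, you cannot assign all the retention to failed disassembly.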